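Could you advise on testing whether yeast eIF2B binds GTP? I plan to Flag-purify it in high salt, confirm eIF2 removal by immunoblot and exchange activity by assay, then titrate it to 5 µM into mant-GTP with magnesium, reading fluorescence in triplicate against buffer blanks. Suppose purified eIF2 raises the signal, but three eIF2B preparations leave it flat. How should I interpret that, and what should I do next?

A rise in this assay requires both that the protein accept the modified nucleotide and that binding change the fluorophore's environment. The mant group is therefore the first component to examine. It is a bulky substituent on the ribose 2′ or 3′ hydroxyl. G proteins such as eIF2 generally tolerate it because those positions face outward. However, eIF2B has no G-protein fold, and its most plausible nucleotide sites are the pyrophosphorylase-like domains of the γ and ε subunits. In related enzymes, the ribose hydroxyls make contacts within the pocket, so mant could prevent binding altogether. Alternatively, it could remain in solvent and give no signal when bound. Either would yield a reproducibly flat titration, and the eIF2 control excludes neither.

High salt and Flag purification could strip a subunit or damage the complex. Retained exchange activity argues against gross damage, although the ε subunit alone can catalyse exchange, so a stained gel should confirm all five subunits. Magnesium is unlikely to hinder binding, since Mg-GTP is the physiological form.

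The concentration range is a further limit. With trace probe, 5 µM protein would bind about half of it at a dissociation constant of 5 µM, but only about 5% at 100 µM. Such weak binding could be missed and still matter at cellular GTP concentrations.

The result therefore means only that eIF2B does not enhance mant-GTP fluorescence under these conditions. It does not show that eIF2B cannot bind GTP, and more preparations will not resolve that. The next step is an assay with an unmodified ribose, such as filter binding or equilibrium dialysis with radiolabelled GTP, using cold GTP and ATP as competitors, eIF2 as a positive control and a mock Flag purification as background. Calorimetry or a thermal shift with unlabelled GTP can extend the search to weaker binding.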